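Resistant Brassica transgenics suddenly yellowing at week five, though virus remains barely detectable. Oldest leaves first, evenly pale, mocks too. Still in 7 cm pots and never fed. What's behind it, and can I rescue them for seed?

They're almost certainly short of nitrogen, and you should be able to rescue them for seed. Five weeks is about when a Brassica exhausts a 7 cm pot, and it then moves nitrogen from old leaves to new ones, giving that even paling from the bottom up. With the mocks affected and virus barely detectable, nothing here suggests that resistance has failed.

Feed today with a complete soluble fertiliser at about 150 to 200 ppm nitrogen, which is roughly 0.75 to 1 g per litre of a 20-20-20. Water first if the compost is dry. Within the next few days, move them into 2 to 3 litre pots of fresh compost, loosening any circling roots. Feed weekly through flowering and pod fill, or mix in controlled-release fertiliser at about 3 to 4 g per litre of compost. Treat mocks and controls identically, and note the date so that the yellowing isn't scored as disease.

New growth should be greener in seven to ten days, although the yellowest leaves will probably drop. Look at the roots as you repot. White and crowded fits starvation, whereas brown, soft roots mean waterlogging or rot, so use a freer-draining mix and don't leave them standing in water. If older leaves go on yellowing between green veins, give Epsom salts at 1 to 2 g per litre for magnesium. If the young leaves stay pale, check the compost pH, aiming for about 6 to 6.5, and make sure the feed supplies sulphur and iron.

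For seed, let them recover before any vernalisation, which winter types need for about eight to ten weeks at 4 to 6 C. Bag the flowering stems to keep lines separate. B. napus and B. juncea self readily, but B. oleracea and B. rapa often need bud pollination a few days before the flowers open. If any have already bolted, repot gently and feed anyway, as even small plants usually set enough to keep a line.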